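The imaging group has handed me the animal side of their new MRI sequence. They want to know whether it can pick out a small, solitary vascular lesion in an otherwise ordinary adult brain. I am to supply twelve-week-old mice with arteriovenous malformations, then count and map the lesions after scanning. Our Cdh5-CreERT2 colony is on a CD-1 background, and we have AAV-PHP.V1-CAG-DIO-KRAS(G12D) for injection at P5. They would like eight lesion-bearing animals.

A fair detection test needs one or two targets per brain, so I should work backwards from that number. The reference point for P5 Cdh5-CreERT2 pups is about 3×10⁷ genome copies (GC) for two lesions and survival into adulthood. Simply taking a small gene-delivery dose would overshoot badly. At 1×10⁹ GC I could face some 60 lesions and lose mice before their scans.

Those figures are lightly supported, and I cannot assume they hold on our background. I'll calibrate with 1×10⁷, 3×10⁷ and 1×10⁸ GC, delivered retro-orbitally under anaesthesia alongside 100 µg subcutaneous tamoxifen. At twelve weeks I'll tally survivors, survey whole brains and confirm arterial feeders and draining veins in a subset by latex infusion and clearing.

My next dose will be roughly pilot dose × desired count/observed mean count. Dozens of lesions or losses at weaning would mean dropping at least tenfold.

For enrolment, I'll divide eight by the product of survival and the lesion-bearing fraction. Provisional values of 0.80 and 0.85 give twelve Cre-positive pups, before spares.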